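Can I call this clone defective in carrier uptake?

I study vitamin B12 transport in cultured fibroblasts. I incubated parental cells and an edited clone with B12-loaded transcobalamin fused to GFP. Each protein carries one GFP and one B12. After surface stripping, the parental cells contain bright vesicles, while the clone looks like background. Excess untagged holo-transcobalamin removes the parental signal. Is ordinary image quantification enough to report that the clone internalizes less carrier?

Yes, quantify the images and report reduced uptake.

A dark cell is misleading when very little label accompanies a great deal of cargo. Ferritin is the familiar example: with a handful of GFPs among thousands of iron atoms, useful delivery might be invisible. Its tags may also get in the way of uptake. There you would test whether the carrier restores starved cells with working trafficking, while ruling out other sources.

Your protein has one label for each cargo molecule, so there is no such dilution. The parental cells also show that the fusion gets in and is detectable, and competition indicates that it shares the native protein's route.

Keep exposure settings identical and avoid saturated pixels. Outline cells in a channel other than GFP so that dim ones are counted, subtract the autofluorescence of untreated cells, and compare intensity per cell across independent cultures. Check that both lines are similarly healthy. If the clone remains at background, describe its uptake as below detection under those conditions. That claim needs no starvation experiment.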